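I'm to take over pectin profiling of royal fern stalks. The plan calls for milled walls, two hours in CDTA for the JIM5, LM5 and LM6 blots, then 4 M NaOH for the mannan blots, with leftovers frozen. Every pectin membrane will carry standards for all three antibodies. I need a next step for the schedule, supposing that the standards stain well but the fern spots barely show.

Dead antibody would be anyone's first guess, but well-stained standards would rule that out. What the standards can't tell me is whether I'm sampling the right stage of the extraction. The plan takes a release order familiar from other plants and applies it to a lineage where I haven't checked it. If the order differs, a perfectly good assay reports next to nothing, because its target has gone elsewhere.

For me, elsewhere would be the NaOH leftovers or the pellet. I could waste weeks lengthening the CDTA step, or record the fern as low in pectin with the evidence sitting in my freezer. Spikemosses give me grounds for suspicion, since their homogalacturonan, galactan and arabinan epitopes need NaOH for effective release. With the mechanism unknown, I can't assume that a fern does the same.

My next step, then, is to print both extracts side by side, at equal starting wall mass and unsaturated dilutions, and apply all the pectin antibodies. I won't exempt JIM5 just because alkali removes esters, as it still works on spikemoss material extracted in 4 M NaOH. LM19 will go alongside to cover unesterified homogalacturonan. If late release is the explanation, the alkali spots should be stronger, and should weaken with increasing doses of the appropriate enzyme relative to buffer controls. If both extracts stay faint, I'll measure sugars in them, the original walls and the pellet, and immunolabel some sections.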